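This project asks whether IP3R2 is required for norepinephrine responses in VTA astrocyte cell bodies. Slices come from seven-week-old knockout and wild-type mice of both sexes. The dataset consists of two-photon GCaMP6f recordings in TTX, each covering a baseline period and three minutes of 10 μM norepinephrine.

Genotypes will be compared only after we confirm wild-type activation, which can be nearly universal but varies inexplicably between laboratories. Failing that, we will test hippocampal astrocytes as a positive control.

Primary outcomes will be maximum (F − F0)/F0, area and waveform during the first minute of the response, using a fixed pre-drug F0. Responder percentage will be secondary, because most knockout somata may still respond, producing plateaus about a third the height of wild-type oscillations. That expectation is provisional, and we will check it against each animal's traces.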